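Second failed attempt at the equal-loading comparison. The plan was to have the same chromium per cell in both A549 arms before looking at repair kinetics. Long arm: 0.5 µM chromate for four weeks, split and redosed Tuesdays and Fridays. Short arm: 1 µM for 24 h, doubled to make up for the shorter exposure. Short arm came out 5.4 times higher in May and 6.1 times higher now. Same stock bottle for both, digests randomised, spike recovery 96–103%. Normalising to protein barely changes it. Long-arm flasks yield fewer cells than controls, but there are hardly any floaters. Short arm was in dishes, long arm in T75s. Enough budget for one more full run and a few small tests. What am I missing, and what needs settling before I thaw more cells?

You're probably assuming chromium accumulates for four weeks, whereas in passaged A549s it can settle at roughly a third of its 24-hour level despite redosing. Doubling the short-arm dose would then give about your sixfold gap. Your results agree well, so I'd lower the short arm to about 0.17 µM as a starting estimate. Assuming proportional uptake, the matching dose is short-arm dose × long-arm load / short-arm load, with untreated background subtracted from both loads.

Why the load settles lower is uncertain. Division dilutes it, and three other things could contribute:

1. Harvest timing comes first. Three or four days after dosing, chromate may be depleted or reduced while cells keep dividing. Compare pellets 24 and 96 hours after one 0.5 µM dose. If loading falls, harvest both arms 24 hours after fresh dosing.

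2. Chromate supply per cell may differ between dishes and flasks. Calculate it from your recorded volumes and counts, then match vessel, volume and harvest density.

3. Long exposure may select for lower uptake. Suspect this if the first two checks show nothing, and match to the measured load.

Before starting the long arm, settle timing and format, then use a small culture to test 0.1, 0.2, 0.4 and 0.8 µM for 24 hours. Changing the schedule or density may shrink the gap, so measure long-arm pellets in weeks two and three to confirm the plateau, then bracket it with three short-arm doses. Check sister cultures at the final harvest, accepting a match within about 25%.

Low yield without floaters suggests slowed growth, which needn't mean a higher chromium load. Count cells during recovery too, or faster division could pass for faster repair.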